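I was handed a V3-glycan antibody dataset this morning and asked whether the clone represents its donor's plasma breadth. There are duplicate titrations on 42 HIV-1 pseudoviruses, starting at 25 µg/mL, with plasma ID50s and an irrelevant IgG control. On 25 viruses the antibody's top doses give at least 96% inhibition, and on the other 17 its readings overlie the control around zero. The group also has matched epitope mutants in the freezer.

My first question is whether IC50 will fairly describe this antibody. It fails when an antibody blocks only a fraction of each virus population and the curves flatten near or below 50%. Real activity then gets counted as resistance, and I would need absolute IC20, checked against control antibodies, for the plasma comparison.

Here, every responding virus is inhibited by at least 96%, and the other 17 show nothing above the control. There is no partial activity for a lower cutoff to recover. I will use IC50, which also sits farther from background noise.

1. I will fit the responding curves to y = T/[1 + (m/c)^h], with c for concentration, T for the plateau, m for the midpoint and h for the slope. Then IC50 = m × [50/(T − 50)]^(1/h), which will be close to m because T is nearly 100.

2. I will call a virus sensitive when both replicates rise with dose and pass 50% by 25 µg/mL. The flat curves get recorded as greater than 25 µg/mL. I will also check that the irrelevant IgG is negative throughout.

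3. I will fix plasma positivity at ID50 above 100 before comparing, then count viruses neutralized by both samples, by only one, or by neither.

4. I will calculate Spearman's correlation between IC50 and ID50 across all 42, with the 17 resistant viruses tied at the least potent rank. Matching calls and a strongly negative coefficient would favor a shared specificity. If plasma strongly neutralizes many of those 17, that is a real gap, and other antibodies must cover it.

5. My summary will list maximum inhibition for each virus and breadth at IC50 and IC80.

6. I will ask for the stored mutants to be tested beside their parental viruses. Correlation alone does not locate an epitope, so I want to see plasma titers fall on the mutants that resist the antibody.

If both comparisons agree, I will report that the clone represents a major specificity behind this donor's breadth.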